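Expectations learned from one group make another seem more similar than it is.

Neuroscientists judge neurons by flashes from a calcium indicator. A newer, faster indicator can give smaller peaks, partly because they fall between frames and probably also because signal builds up less. Inherited norms then make healthy animals look impaired.

Dual-energy CT software corrects for body size according to how iodine behaves. Calcium's signature changes less with size, so it is overcorrected, and sequential abdominal scans underestimate it. In both cases, a standard is used outside the class that set it.

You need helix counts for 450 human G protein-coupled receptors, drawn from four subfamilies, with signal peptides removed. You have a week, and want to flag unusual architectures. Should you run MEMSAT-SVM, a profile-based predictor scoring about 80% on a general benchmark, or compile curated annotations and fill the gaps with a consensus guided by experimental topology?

The first route trusts a score earned elsewhere, which can flatter a tool because relatives probably trigger the same mistake repeatedly.

| Borrowed standard | Source | Destination |
|---|---|---|
| Peak height | Old indicator | New indicator |
| Size correction | Iodine | Calcium |
| Accuracy | Diverse proteins | One family |

MEMSAT-SVM could flag about half your receptors, mostly falsely.

Take the second route. Benchmark scores, profiles and a well-known fold say little about accuracy within a family. No conversion factor helps, since laboratories disagree even on rankings. Test several predictors on known members of all four subfamilies. Weight each by its accuracy, from 0 to 1, and experimental evidence by about 20.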